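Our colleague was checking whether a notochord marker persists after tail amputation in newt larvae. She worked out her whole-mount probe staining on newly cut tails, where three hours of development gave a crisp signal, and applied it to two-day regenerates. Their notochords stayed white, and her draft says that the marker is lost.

Her protocol was tuned on open notochords, whereas the regenerates had healed over. Poor reagent entry could explain the blank. She should recalibrate on two-day tails, starting from 15 minutes of proteinase K, 10-minute washes in PBS plus 0.2% Tween, and about 24 hours of BM Purple with levamisole. These are lightly tested Xenopus timings, so she must check that newt tissue survives them and that sense controls stay pale. The claim of loss should wait until hybridization on sections agrees.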